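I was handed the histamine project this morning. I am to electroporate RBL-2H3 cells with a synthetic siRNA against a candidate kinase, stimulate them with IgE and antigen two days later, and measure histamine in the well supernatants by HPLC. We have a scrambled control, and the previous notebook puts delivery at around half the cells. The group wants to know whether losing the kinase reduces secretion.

My chromatogram will pool histamine from all the cells, so those that escaped delivery will mask any decrease. I should co-electroporate an empty neomycin-resistance plasmid with each siRNA, scrambled included, rest the cells for 24 hours, then give both groups 0.6 mg/ml G418 until hour 48. A day sounds short, but it can leave almost 90% of survivors carrying plasmid, within my knockdown window. I'll wash and match viable counts before stimulating. Since this timing has little independent backing, I'll check enrichment with an EGFP resistance plasmid and blot for knockdown.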